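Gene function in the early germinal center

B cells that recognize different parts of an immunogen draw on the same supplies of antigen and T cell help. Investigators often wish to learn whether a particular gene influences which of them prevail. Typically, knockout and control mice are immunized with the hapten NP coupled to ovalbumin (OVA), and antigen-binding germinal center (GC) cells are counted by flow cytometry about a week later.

The choice of conjugate largely determines what can be detected. With roughly 17 or more NP per OVA, high avidity leaves almost no OVA-specific competitors, and a real phenotype can disappear. Such reagents suit studies of NP response size or affinity maturation. Competition requires densities at which both specificities coexist.

1. Combine NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at molar ratios near 1:1, 5:1 and 10:1. Leave overnight at room temperature, clear the precipitate and dialyze against PBS.

2. Calculate nominal NP per OVA as (A430/4230)/(A280/30590), aiming for about 3 and 9.

3. Pilot every batch in wild-type mice, injecting 100 µg intraperitoneally, mixed 1:1 with alum. From day 8 spleens, select one conjugate favoring OVA and one favoring NP, each with a substantial minority population.

4. Immunize both genotypes with each selected conjugate in the same way.

5. Make fresh tetramers by incubating OVA bearing about one biotin with streptavidin-PE, at a 4.1:1 molar ratio, for two hours on ice. Measure tetramer and NP-PE binding in parallel tubes, gating live B220+ Fas+ GL7+ cells.

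6. Divide the normally dominant frequency by the subdominant frequency in each mouse, and compare genotypes. Include both frequencies, their sum and GC size, since composition can change independently of size.

7. Look for reversal. Losing a restraint on dominance should benefit OVA under one conjugate and NP under the other. Check alternative explanations through naive precursor frequencies, serum IgG1 against both targets, and an ELISA for masked OVA epitopes.

8. Assess intrinsic action by B cell-specific deletion. Mixed chimeras test whether mutant cells outcompete wild-type cells, so a negative result does not settle this question.

Support is limited to one gene at day 8, with an effect only partly attributable to B cells. The ratio may reflect events before GC entry, and sequence diversity and later selection need their own assays.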